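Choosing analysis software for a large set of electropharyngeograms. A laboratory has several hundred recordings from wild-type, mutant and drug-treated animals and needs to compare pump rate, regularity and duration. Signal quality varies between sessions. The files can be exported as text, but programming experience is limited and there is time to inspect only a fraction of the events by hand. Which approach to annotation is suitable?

Automated detection with a manual audit is the best fit. AutoEPG is a sensible first trial because it was designed for C. elegans recordings and allows annotations to be corrected through a graphical interface. It is older, MATLAB-based software, so confirm that it runs and that the exports can be converted to its input format. For ScreenChip recordings, the accompanying NemAnalysis software is the easier start. If neither works, template searching in Clampfit requires little programming, while a short script commissioned from a colleague is better for unusual waveforms.

Automate detection of the excitation (E) and relaxation (R) spikes. E to R gives corpus duration, E counts give rate, and the coefficient of variation of E to E intervals gives regularity. The terminal bulb repolarises later, at the small r spike, which AutoEPG detects unreliably, so E to R can miss a prolonged bulb contraction. This may not matter for every drug or mutant, so before reporting unchanged duration, check E to r by hand in a subset, noting how often r is scorable in each group.

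Hand-annotate about 30 seconds from each of 20 recordings spanning all groups and signal qualities. Tune detection on half, scaling thresholds to each recording's noise where possible, and test on the rest. Roughly 95% of pumps found, with under 5% false detections, is a reasonable target. Check each group separately, because weak R spikes in a mutant can create a false phenotype.

Then fix the settings and exclusion rules and run everything. Spend the remaining inspection time, blinded, on a random sample plus outliers, especially doubled intervals, which often mark missed pumps. Compare per-animal summaries, with session as a blocking factor.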